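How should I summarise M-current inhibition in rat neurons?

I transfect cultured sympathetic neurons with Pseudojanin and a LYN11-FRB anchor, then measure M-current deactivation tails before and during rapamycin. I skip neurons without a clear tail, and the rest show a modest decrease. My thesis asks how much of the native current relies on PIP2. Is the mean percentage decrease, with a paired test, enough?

That percentage could badly understate the dependence. Pseudojanin is active before you add rapamycin, and with its anchor it can nearly erase a very sensitive current. The neurons you skipped may be those it affected most. Evidence for KCNQ channels is mixed, so find out whether this happens in your cultures.

Prepare sister cultures with dead Pseudojanin plus anchor, active enzyme plus anchor, enzyme alone, and fluorescent marker alone. Patch 10–25 neurons each, chosen by fluorescence, including those without tails. Record drug-free at a fixed time, such as two minutes after break-in, and divide M-current by capacitance.

At each voltage, compute **1 − (mean test density / mean dead-control density)**. This is the fraction lost before recruitment, which your paired test cannot see. The marker-only and enzyme-alone groups help reveal construct and anchor effects.

If densities match, use your ratios against time-matched dead controls. If they are lower, lead with that deficit and say that rapamycin tested only the leftover current. Consider a voltage-sensitive phosphatase if little is left.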